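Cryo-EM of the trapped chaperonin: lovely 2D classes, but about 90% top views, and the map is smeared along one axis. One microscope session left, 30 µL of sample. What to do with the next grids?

Try detergent first, since the air-water interface is probably orienting the particles, and keep tilted collection as the fallback.

1. At 3 µL each, budget for eight grids: two unchanged, three with about 0.05% octyl glucoside and three with 0.01 to 0.02% fluorinated octyl maltoside. If the protein is around 5 mg/mL or more, substitute 4 to 8 mM CHAPSO for one detergent. If it is dilute, substitute thin continuous carbon.
2. Add detergent from a 10× stock just before freezing, keeping the trapping ligands constant.
3. Screen briefly with live 2D classification, checking that the picker catches rectangular side views. Include thicker ice, where they may survive better.
4. Collect on the grid with the most side views. If none improves, tilt 30 to 40°, ideally on gold foil, and merge with the existing data.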